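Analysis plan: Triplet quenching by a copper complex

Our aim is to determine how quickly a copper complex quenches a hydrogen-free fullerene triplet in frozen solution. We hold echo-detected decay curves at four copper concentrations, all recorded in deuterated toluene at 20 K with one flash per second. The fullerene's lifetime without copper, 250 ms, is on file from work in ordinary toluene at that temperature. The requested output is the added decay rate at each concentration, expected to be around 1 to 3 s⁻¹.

The reference and the samples are in isotopically different glasses. Solvent deuteration alone can slow triplet decay by roughly 1 s⁻¹, even when the chromophore lacks hydrogen. Subtracting the archived 4 s⁻¹ could therefore erase much of the quenching we seek.

We will obtain a new reference from a copper-free sample in deuterated toluene, degassed and frozen like the others. For scheduling, we will assume 350 ms, or 1.4 times the archived value. That factor is too weakly supported to serve as a correction.

The blank will be flashed at 0.3 Hz and followed for at least 1.75 s. After separating the early polarization decay, we will take τ₀ from the absorptive tail, provided spin–lattice relaxation is much faster. We will then set f ≤ 1/[τ₀ ln(100)] for at most 1% carryover, and verify that halving f alters neither amplitude per shot nor lifetime. Copper samples that fail this halving test at 1 Hz will be recorded again more slowly.

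Quenching will be reported as k_q = 1/τ_sample − 1/τ₀, with the matrix and its deuteration stated.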